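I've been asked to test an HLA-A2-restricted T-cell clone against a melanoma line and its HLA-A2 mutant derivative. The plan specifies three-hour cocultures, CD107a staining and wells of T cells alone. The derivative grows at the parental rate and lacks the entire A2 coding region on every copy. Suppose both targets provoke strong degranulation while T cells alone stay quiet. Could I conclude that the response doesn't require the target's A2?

Spontaneous degranulation is the obvious objection, but quiet wells without targets would dispose of it.

More interesting is that a mutant defines my zero. Supposedly disabled proteins can keep enough function to drive a sensitive readout. The "blind" C450A version of the light sensor AsLOV2, for instance, can still respond to hours of blue light. Likewise, K66A in an A2 single-chain trimer can leave T cells responding, making recognition look dispensable, which is why V152E is the better first choice there.

But that requires an impaired protein to be present. My derivative has no A2 coding sequence, so it makes no weakened A2 for even the most sensitive T cell to detect. I'll run the comparison as written and, given that result, conclude that these targets can trigger the clone without their own HLA-A2.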